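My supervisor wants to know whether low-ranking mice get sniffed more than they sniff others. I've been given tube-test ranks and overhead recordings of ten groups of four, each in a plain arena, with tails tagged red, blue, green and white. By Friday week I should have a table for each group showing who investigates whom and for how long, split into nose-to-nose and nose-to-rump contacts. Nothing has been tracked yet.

Every table entry depends on having the right mouse's nose and rump while animals touch. That is when multi-animal DeepLabCut loses points and switches identities, even with much more labeling. I'd undercount sniffing and credit some to the wrong rank.

The tags let me use a single-animal project (`multianimal=False`), which always predicts all its parts. With six landmarks each, I need 24 parts, named like `red_nose` and `white_rump`, connected only within mice. I'll annotate all four animals, with lots of contacts, adding around 200 frames each round until held-out performance settles.

This rests on modest evidence, so I'll score both modes against fresh hand labels from crowded and open scenes. I'll pick by the fraction of all true points recovered with the right identity and landmark, within a tolerance tighter than my sniffing threshold.

Misplaced points and confused landmarks may increase and could create false sniffs, so I'll count them apart from identity errors. After reviewing jumps and odd body lengths and removing absences, I'll sum contact time for each ordered pair.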